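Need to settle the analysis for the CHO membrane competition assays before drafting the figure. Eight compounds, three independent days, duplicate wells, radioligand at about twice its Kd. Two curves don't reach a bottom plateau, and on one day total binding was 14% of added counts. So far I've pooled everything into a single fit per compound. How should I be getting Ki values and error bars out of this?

Fit each compound separately for each day, convert each result to pKi, and report the mean of the three with its SD or 95% confidence interval. Your n is three, because duplicates are technical replicates. Pooling treats every well as independent and usually makes the errors look too small.

Average the duplicates and fit a one-site model against log concentration, checking first that freely fitted Hill slopes are near one. Then use Cheng-Prusoff, Ki = IC50/(1 + [L]/Kd), which gives about IC50/3 here. Take [L] from each day's added counts and use a Kd measured under the same conditions. If slopes are consistently shallow, as is common for GPCR agonists, report pIC50 and slope, or use a two-site fit if the data support it.

For the two incomplete curves, fix the bottom to that day's nonspecific binding and note that this assumes full displacement. That is reasonable if inhibition gets well past 50%. If it doesn't reach 50%, report Ki as greater than about a third of the highest concentration tested. Where possible, extend the range by a log unit at constant DMSO. A curve that levels off above nonspecific binding suggests limited solubility or allosteric behaviour and shouldn't be forced down.

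Keep the 14% day. It exceeds the usual 10% depletion guideline, but the bias should be small compared with ordinary daily scatter. Refit it with a depletion model to confirm, paying most attention to any compound whose IC50 approaches the receptor concentration. If the values shift by more than about 0.1 log unit, use the corrected fits or repeat with half the membrane.

For the figure, normalise each day to percent specific binding and plot the mean and SD across days, stating that the affinities come from individual fits. Run comparisons on pKi, with day as a blocking factor. For Ki in nM, back-transform the mean and its confidence limits, which will be asymmetric.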